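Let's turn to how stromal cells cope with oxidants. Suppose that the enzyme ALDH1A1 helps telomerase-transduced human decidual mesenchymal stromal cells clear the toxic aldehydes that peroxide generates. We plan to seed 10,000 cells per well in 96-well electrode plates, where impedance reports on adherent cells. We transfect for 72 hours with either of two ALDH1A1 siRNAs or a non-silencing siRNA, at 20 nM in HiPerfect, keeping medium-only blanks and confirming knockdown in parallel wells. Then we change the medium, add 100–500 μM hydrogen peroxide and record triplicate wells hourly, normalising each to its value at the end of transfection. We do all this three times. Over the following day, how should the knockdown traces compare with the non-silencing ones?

Our cells spend 72 hours with siRNA before meeting peroxide, so could knockdown alone leave them fewer or failing? Normalising each well to its value after transfection accounts for differences in starting number, and substantial damage would already show in the raw readings. At a modest 20 nM, two different sequences are unlikely to share off-target toxicity, and the control receives the same reagent. Slightly slower growth also would not mimic the rapid detachment that peroxide causes.

We therefore expect both knockdown traces to fall sooner and further than the non-silencing ones, and to recover less, as aldehydes accumulate. The gap should be clearest at doses that the controls largely withstand.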